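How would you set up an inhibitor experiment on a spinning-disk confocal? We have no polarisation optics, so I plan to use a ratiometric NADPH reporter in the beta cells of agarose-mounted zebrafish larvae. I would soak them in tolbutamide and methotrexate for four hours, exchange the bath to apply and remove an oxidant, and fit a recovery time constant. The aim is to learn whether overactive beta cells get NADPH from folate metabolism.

That design could give you a negative answer even if the pathway matters. In five-day embryos imaged with Apollo-NADP+ under perfusion, after eight hours of glibenclamide, methotrexate lowers the post-oxidant plateau when given for the last hour. The drop is lost when it is given throughout, and the late dose does not detectably alter recovery half-time. Your stressor, duration and reporter are different, so find out whether the same applies.

Lengthen the stress to eight hours at first, since adaptation may take that long. Run three stressed groups together, receiving vehicle, methotrexate from the beginning, or methotrexate from hour seven. Include unstressed larvae too.

Let the fitted recovery level float. For each larva, report the final ratio minus its pre-oxidant ratio, along with the time taken to get halfway through its own recovery. Compare starting ratios and make sure bath exchange gives similar oxidation in every group.

If both schedules leave the plateau alone, check that the stress and drugs are reaching the cells before trying LY345899, another folate-cycle inhibitor. Run this three-group pilot before committing to the four-hour soak.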